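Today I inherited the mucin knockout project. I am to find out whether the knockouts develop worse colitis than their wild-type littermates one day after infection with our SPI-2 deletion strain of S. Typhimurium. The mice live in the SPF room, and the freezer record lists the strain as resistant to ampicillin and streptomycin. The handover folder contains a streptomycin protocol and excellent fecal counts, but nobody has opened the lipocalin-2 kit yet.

My instinct was that intact SPI-1 ensures early colitis, but that is wrong. With streptomycin, I could be comparing two heavily colonized, hardly inflamed groups. Ampicillin spares different commensals and can yield around 100 times more day-one lipocalin-2.

I'll recheck resistance, then gavage both genotypes with 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before infecting. Since this isn't widely validated, I'll pilot it here, looking for lipocalin-2 that starts low and climbs well past 200 ng/g, with cecal histology to match.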